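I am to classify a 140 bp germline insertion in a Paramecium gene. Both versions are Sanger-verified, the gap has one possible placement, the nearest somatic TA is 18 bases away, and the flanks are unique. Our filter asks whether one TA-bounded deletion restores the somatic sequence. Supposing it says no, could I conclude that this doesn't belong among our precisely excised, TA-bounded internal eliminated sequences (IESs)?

I would be trusting an all-or-nothing rejection, and those can fall on real cases that happen to be built differently. The known example here is two IESs with a tiny retained spacer. They align as one insertion, the single cut takes the spacer with it, and both get thrown out.

But every such excision leaves a TA behind. A hidden pair therefore needs two closely spaced TAs at the somatic junction. Mine has none, and the gap cannot slide to the one 18 bases away. Neither one TA-bounded deletion nor two could produce this junction.

So the conclusion would hold, although it wouldn't tell me what the insertion is. I'll run the filter as usual and leave the insertion out of the catalogue on that verdict.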